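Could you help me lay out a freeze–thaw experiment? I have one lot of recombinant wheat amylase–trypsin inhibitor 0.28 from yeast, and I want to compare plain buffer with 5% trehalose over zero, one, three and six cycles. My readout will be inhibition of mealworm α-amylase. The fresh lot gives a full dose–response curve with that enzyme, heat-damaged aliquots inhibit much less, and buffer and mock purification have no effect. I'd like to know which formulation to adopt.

Use the mealworm amylase assay as you intend. Some recombinant wheat inhibitors give you nothing to measure: 0.19, CM1 and CM3 from Pichia SuperMan5, and CM3 from 293T cells, inhibit neither commercial α-amylase nor trypsin. With those, you would have to establish a working baseline before freezing anything. Your lot already inhibits your enzyme in proportion to dose and loses activity when damaged, so you can go straight to the comparison.

1. Divide the lot between the two formulations at the same protein concentration. Use identical tubes and volumes, with at least three separate tubes for each formulation and cycle count.

2. Titrate both formulations on the first day to obtain their starting values. Give each its own protein-free control, so that any effect of trehalose on the readout is accounted for.

3. Freeze and thaw every tube in the same way. Stagger the starts so that all final thaws fall on one day, and keep the zero-cycle tubes refrigerated over that short period.

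4. Assay about eight dilutions per tube, centred on the concentration that gives half inhibition with fresh protein. A single saturating dose could conceal a substantial loss. Keep the enzyme lot, preincubation time and temperature constant, and read rates in the linear range.

5. Put matched buffer, enzyme-free blanks and a heat-damaged aliquot on each plate, and distribute both formulations across the plates.

6. Calculate inhibition as 100 × (1 − sample rate / matched buffer rate), and fit an IC50 for each tube. Use the nominal starting protein concentration, so that precipitation counts as a loss.

7. Calculate percent potency retained as 100 × starting IC50 / treated IC50. A doubled IC50 means that about half remains. The zero-cycle tubes show any loss unrelated to freezing.

Adopt trehalose if it preserves more potency by a margin beyond the variation between tubes. Otherwise, use plain buffer.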